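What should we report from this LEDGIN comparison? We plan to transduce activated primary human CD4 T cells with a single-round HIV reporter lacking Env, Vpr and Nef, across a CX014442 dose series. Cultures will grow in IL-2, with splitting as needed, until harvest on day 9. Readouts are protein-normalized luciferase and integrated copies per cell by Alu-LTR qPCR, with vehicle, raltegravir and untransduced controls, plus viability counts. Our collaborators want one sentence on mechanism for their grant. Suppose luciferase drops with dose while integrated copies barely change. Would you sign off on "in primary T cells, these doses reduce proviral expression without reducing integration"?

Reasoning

LEDGINs can redirect integration away from active genes and leave quieter proviruses, so reduced expression is plausible. They also inhibit integration itself, which makes a flat copy number the surprising half of the result.

Unintegrated DNA could prop up the qPCR signal, but nine days of division should dilute it, and raltegravir reveals the remaining background. Retargeting could change detection because Alu-LTR PCR favors proviruses near Alu elements. However, moving away from Alu-rich genes should lower recovery, exaggerating a drop rather than concealing one. General toxicity is reasonably covered by viability counts and protein normalization.

The harder problem is that day 9 copies reflect both how many proviruses formed and how well their host cells subsequently multiplied. Removing Env, Vpr and Nef reduces viral toxicity, but does not necessarily abolish it, since such reporters commonly retain Tat, Vif and Gag-Pol. Strongly expressing primary T cells may still die or divide more slowly. Vehicle cultures could then start with more proviruses and lose them faster, while treated cultures start with fewer, quieter ones and retain them. The counts would converge despite real inhibition of integration, and luciferase could remain higher in vehicle. Bulk viability could look normal throughout, because uninfected cells would replace the lost ones.

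The size of this effect is uncertain, but it is credible enough, for a drug class known to block integration, that the proposed sentence should not be signed off. Supporting it would require an additional Alu-LTR measurement at about 48 to 72 hours, with the raltegravir control, showing similar copies before much selection occurs.

For now, the defensible wording is: "In primary CD4 T cells, CX014442 reduced reporter expression with little change in integrated copies detected at day 9, consistent with lower expression per persisting provirus."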